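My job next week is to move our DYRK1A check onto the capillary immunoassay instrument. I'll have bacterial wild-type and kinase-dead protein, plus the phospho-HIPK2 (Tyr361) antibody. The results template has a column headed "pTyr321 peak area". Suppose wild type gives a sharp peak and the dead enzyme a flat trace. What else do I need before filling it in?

I need Y321F. On conventional blots of truncated rat DYRK1A from bacteria, this antibody detects that mutant despite its missing tyrosine. My flat trace can't expose that, since dead enzyme loses all autophosphorylation. Capillaries may behave differently, but I can't assume specificity.

Before naming Tyr321, I'll blot equal amounts of all three, made here, and run them in capillaries too. Y321F above kinase-dead background means I treat the antibody as not site-specific. A blank counts only if Y321F still autophosphorylates elsewhere. I'm renaming the column "tyrosine autophosphorylation".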